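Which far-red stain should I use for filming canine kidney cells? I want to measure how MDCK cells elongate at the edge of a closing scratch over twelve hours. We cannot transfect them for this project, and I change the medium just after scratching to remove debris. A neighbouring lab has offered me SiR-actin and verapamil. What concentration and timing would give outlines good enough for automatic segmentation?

Use SiR-XActin at 0.5–1 µM, without verapamil, and keep it in the medium throughout. Despite the name, it is a different compound from the one you were offered.

SiR-actin grips filaments about 100 times more tightly and stabilises them, which is risky when you are measuring shape and movement. In HeLa cells it labels unevenly and can cause aggregates and blebs at just 100 nM over six hours. Verapamil improves labelling by blocking efflux, but the pair can cause blebbing within an hour. You could end up with well-segmented outlines of distorted cells.

1. Add SiR-XActin to the culture medium and incubate at 37°C for about two hours.
2. Make the scratch and clear the debris with warm medium containing the same probe concentration. This matters because the signal washes out quickly.
3. Film without further washing. With probe present, the signal can last more than a day.

Before the real experiment, check the recipe in your own cells.

1. Run wells with 0.5 µM, 1 µM and solvent alone for fourteen hours, covering both staining and filming.
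2. Choose the lowest dose that outlines most of the cells visible in transmitted light.
3. Compare blebbing and circularity (4π × area / perimeter²) with the solvent wells, using transmitted light for both. Blebs lengthen the perimeter and should lower circularity. Compare closure speed too.
4. Inspect the fluorescence for aggregates and thickened fibres.

Brief blebbing at the poles in anaphase is normal. Widespread interphase blebbing, or blebbing throughout mitotic rounding, suggests an artefact even if cells divide on time.

The pilot matters because the evidence comes from the probe's developers, is mostly qualitative on shape, and varies with cell type. Check the fluorophore when ordering, since MaP500 or MaP555 versions may still stain better with verapamil. Your neighbour's SiR-actin remains useful for fixed samples.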